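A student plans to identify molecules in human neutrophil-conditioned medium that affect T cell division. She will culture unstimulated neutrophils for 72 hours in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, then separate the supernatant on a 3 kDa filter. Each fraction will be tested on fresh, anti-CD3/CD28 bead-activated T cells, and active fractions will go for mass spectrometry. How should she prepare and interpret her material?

**1. The usual approach is to follow the crude supernatant's activity through the fractions, but that can mean chasing a missing nutrient. Why?**

In this medium, 72-hour supernatant abolishes proliferation because arginase has depleted the arginine. Filtering out the enzyme does not put arginine back, so a suppressive filtrate need not contain any inhibitory molecule. Depletion also hides a stimulatory activity smaller than 3 kDa, which she would overlook. Enzyme assays cannot settle the direction, since 24-hour supernatant has substantial arginase activity and boosts proliferation.

**2. What should she do before fractionating?**

She should condition medium with 2.5 million neutrophils/ml for 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA added at the start to inhibit arginase. Cell-free media, with and without the drug, should be handled identically. She then measures T cell proliferation in every sample. She should expect an early boost without inhibitor, suppression from 48 hours, and a boost at 72 hours when arginase is blocked. To confirm arginine loss, she should prevent suppression in another culture with 500 to 1,000 µM arginine or 100 µM INCB001158, also present throughout conditioning.

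**3. Which material should go through the filter, and how should she judge the fractions?**

She should filter the inhibited 72-hour supernatant and its cell-free control. The drug is small enough to pass through and could affect T cells, so every fraction needs a matching control fraction, tested at equal added arginine. Early supernatant should stay separate, as its activity has not been shown to be the same substance.

The stimulant could turn out to be a plain nutrient that the medium lacks. She can check whether the boost depends on the medium by repeating the inhibited culture and its control in both dialyzed and complete serum and comparing raw counts. She should send the stimulatory filtrate and its matched blank for small-molecule analysis.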